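In the adult Drosophila midgut, intestinal stem cells (ISCs) can show weak Notch target expression that the standard synthetic reporter misses. Su(H)GBE-lacZ, also called NRE-lacZ, marks enteroblasts but leaves ISCs blank, making their Notch targets look silent. Yet ISCs express E(spl)mα, mβ and m3, and this expression depends on Notch.

To detect Notch-dependent expression in both cell types, use E(spl)mβ-lacZ, which labels enteroblasts strongly and ISCs much more faintly. The cost is that reporter positivity no longer identifies enteroblasts. Co-stain with anti-Delta (DSHB, 1:300) and anti-β-galactosidase (Cappel, 1:6,000), and identify ISCs by Delta. Image reporter-free guts at identical settings, and include ISCs with no bright neighbour to exclude spillover.

Confirm that Notch RNAi removes the faint signal. With a temperature-controlled driver, a workable recipe is to cross at 18°C and move 3- to 5-day-old adults to 29°C for 7 days. Knockdown also produces ISC-like tumours, so these cells differ from normal ISCs in state and neighbours. If a signal survives effective knockdown, do not read it as Notch activity.

The reporter evidence is qualitative, and intensity shouldn't be assumed to track graded or current signalling. The ISC signal may reflect steady, low Notch activity, or brief earlier pulses preserved by long-lived β-galactosidase. Report it as Notch-dependent expression, which is correct either way.

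This pattern holds in young, unchallenged females and is likely in other young midguts. It may change with other reporter constructs, or in aged or injured guts. In any system, a blank reporter does not prove that a pathway is off, and a faint signal needs a loss-of-function control. With other constructs, conditions or tissues, describe blank cells as reporter-negative by default. If your conclusion depends on their being inactive, first examine an endogenous target or a second reporter with and without Notch.

Keep NRE-lacZ for identifying enteroblasts in normal midgut, detecting strong ectopic activation or showing loss of enteroblast-level signalling. When the question includes weak expression in ISCs, use mβ-lacZ with Delta staining and a Notch knockdown control.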